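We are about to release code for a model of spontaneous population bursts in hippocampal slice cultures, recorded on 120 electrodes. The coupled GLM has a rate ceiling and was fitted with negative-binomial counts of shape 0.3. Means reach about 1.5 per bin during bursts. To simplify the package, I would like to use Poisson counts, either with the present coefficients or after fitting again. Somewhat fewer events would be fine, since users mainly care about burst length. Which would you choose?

I would choose neither. Keeping the coefficients will probably stretch bursts while leaving them common, and it is fitting again that tends to make them rare. Your peak variance is six times Poisson, and that noise seems to cut bursts short: the ceiling mutes high counts, while repeated zeros drain the recurrent drive.

Add one line instead. Scale each mean by its own Gamma(shape 0.3, scale 1/0.3) variate, new for every electrode and bin, before Poisson sampling. This is exactly your original model. How much bursts would otherwise lengthen is unsettled, so measure it by simulating both versions.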